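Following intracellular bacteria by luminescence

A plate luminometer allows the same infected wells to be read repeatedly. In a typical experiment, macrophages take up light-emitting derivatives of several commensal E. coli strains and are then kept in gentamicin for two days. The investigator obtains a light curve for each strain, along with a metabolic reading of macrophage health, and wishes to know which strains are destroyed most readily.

Fading light can mimic clearance when bacteria exit alive and die in gentamicin, even if overall macrophage metabolism is normal. Measure this exit in parallel wells. Wash twice, supply antibiotic-free medium for two hours, then plate the whole supernatant (S) and the cell lysate (L). If S/(S+L) is high, dimming does not establish poor survival.

Division outside cells inflates S, and optical density can overlook its onset. Test every strain in the assay medium, using microscopy or timed colony counts of macrophage-free supernatant, and collect sooner if it multiplies within two hours.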